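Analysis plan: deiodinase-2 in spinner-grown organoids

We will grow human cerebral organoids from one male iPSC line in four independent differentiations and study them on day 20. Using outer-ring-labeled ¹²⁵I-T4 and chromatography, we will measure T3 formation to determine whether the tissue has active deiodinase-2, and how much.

The primary measurement will use sonicates, because such organoids can possess the enzyme while their medium shows no labeled T3. Negative medium will never be scored as absent enzyme.

Age-matched tissue will be sonicated on ice and incubated with freshly purified tracer, 0.5 µM T4 and dithiothreitol, under conditions piloted for linearity. Each differentiation's rate will be 2 × (sample T3 count fraction − tissue-free blank fraction) × pmol T4 ÷ (mg protein × hours).

We will present these rates as enzyme capacity, making no claim about production in intact organoids.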